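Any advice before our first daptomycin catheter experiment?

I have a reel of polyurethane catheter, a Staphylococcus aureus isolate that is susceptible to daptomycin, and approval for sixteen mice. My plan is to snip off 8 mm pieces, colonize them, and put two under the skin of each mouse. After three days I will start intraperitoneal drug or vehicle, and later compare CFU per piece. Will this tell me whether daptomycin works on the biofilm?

It could give you a false negative. Those little tubes have no blood running through them, and they clog with host tissue and immune cells. Daptomycin may barely reach the bacteria inside, which then drag your treated counts toward the vehicle counts.

Halve each piece along its length before adding bacteria. In both groups, slide it in with the open channel down on the underlying tissue, and check that it hasn't rolled before you close. How much this helps is uncertain and may depend on the drug, so try both shapes in a small pilot.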